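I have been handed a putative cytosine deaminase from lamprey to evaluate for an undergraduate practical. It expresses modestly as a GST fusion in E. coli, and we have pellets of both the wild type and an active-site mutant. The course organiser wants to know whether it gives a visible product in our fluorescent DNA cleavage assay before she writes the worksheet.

Purifying it into solution first could mislead me. Insect-cell GST-APOBEC3H haplotype I can work on glutathione resin yet show nothing after elution. That is one construct, so my lamprey protein may differ, but checking is cheap.

I will capture it, wash the beads and add DNA to them at once, keeping them suspended, with mutant beads alongside. The supernatant then gets glycosylase, alkali and a denaturing gel. I will also elute part of that batch and test an equal protein amount. A silent eluate alone will not make me reject the enzyme.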